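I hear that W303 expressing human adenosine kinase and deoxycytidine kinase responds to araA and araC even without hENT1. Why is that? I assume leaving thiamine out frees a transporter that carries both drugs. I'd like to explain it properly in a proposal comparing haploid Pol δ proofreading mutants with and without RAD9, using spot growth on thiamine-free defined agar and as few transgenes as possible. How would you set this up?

The two kinases do sensitise W303 on that medium. Unmodified yeast activates too little of either drug, and its own uptake delivers enough for the human enzymes to work on. You can state that plainly.

Your thiamine explanation goes beyond what is known. Thiamine may compete with araA for entry, but its omission hasn't been shown to be necessary, so don't present that as the mechanism for either drug. Keep the medium because it works.

Integrate both kinases at LEU2, leave out hENT1, and derive the mutants from that parent. Supply every nutrient they require. Since doses from transporter-bearing strains aren't established for yours, run a five-day pilot with threefold spot dilutions on DMSO and approximately 10–400 μM of each drug. Include a strain without transgenes, the parent and its proofreading mutant. Only if no concentration distinguishes the latter two should you confirm kinase expression and then try again with hENT1.

For the RAD9 comparison, include the rad9 single mutant and check by blot that kinase levels match. Score all four genotypes at a dose that spares the parent but inhibits the proofreading mutant, and at one above it.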